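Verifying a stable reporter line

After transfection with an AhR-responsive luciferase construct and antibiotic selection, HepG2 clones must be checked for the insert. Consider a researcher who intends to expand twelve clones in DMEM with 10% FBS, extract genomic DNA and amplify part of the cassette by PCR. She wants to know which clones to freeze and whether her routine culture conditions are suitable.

The medium matters when receptor activity is the readout. DMEM by itself strongly raises luciferase output in at least one HepG2 AhR line, and FBS counters this unevenly. Genomic PCR, however, asks only whether the DNA is present, and receptor activation does not change that.

Routine culture is therefore appropriate. She should passage the clones enough to dilute out unintegrated plasmid, then run the PCR with parental DNA, plasmid and no-template controls. An endogenous gene confirms that each extract amplifies. She can keep DMEM with FBS throughout and freeze the positive clones.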